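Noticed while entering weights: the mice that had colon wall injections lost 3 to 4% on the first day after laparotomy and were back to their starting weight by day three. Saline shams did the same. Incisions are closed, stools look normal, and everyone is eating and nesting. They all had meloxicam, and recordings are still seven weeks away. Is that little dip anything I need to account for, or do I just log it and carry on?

Log it and carry on. A 3 to 4% dip the day after laparotomy is normal, and comes from eating and drinking less around anesthesia and surgery. The shams did the same, so there's no sign that the injected material added anything, and being back to starting weight by day three with normal stools and nesting is a good recovery. With seven weeks to go, it needs no correction in your analysis or change to your schedule.

All that's left is routine:

1. Record each mouse's weights as a percentage of its preoperative value, along with the meloxicam doses and dates. That gives you a sentence for the methods and a benchmark for the next cohort.
2. Finish the postoperative checks in your protocol, and remove any clips or skin sutures on schedule, usually at 7 to 14 days.
3. Weigh weekly after that, at about the same time of day, since normal daily variation can be as large as this dip.

I'd only call the vet for something new, such as renewed or continuing weight loss, a swollen belly, reduced stool output, hunching or an opening wound, or if a mouse reaches your protocol's weight threshold.

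The weekly weighings are also a handy time to get them used to handling. If the recordings will be awake, add a few short sessions in the setup during the last week or two, which should give you steadier baselines.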